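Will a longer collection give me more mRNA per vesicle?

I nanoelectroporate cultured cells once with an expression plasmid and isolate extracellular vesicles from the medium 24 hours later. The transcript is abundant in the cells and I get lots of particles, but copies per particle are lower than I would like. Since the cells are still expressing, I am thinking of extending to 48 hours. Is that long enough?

You probably need to stop sooner. Vesicle mRNA can reach its maximum about 8 hours after poration, as early as the mRNA inside the cells. It then declines rapidly, even though secretion peaks around 12 hours and expression persists. Extra time can thus enlarge your denominator while adding little cargo.

To find your cutoff, harvest and refeed at 4-hour intervals from time zero to 32 hours, with untreated and buffer-only poration controls. Put each harvest through size exclusion, count the small vesicles, and quantify their DNase-treated RNA against synthetic transcript standards. Omit reverse transcriptase from parallel reactions to detect leftover plasmid.

For every candidate endpoint, divide all copies collected so far by all particles collected so far. Weigh that ratio against total copies, and leave out late intervals that contribute little except particles. Keeping the first 16 hours is a reasonable compromise, but for your goal, try the first 8–12. These times are not established across cells or devices, so trust your own curve. Finally, check that the pooled mRNA is full length and translated in recipient cells.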